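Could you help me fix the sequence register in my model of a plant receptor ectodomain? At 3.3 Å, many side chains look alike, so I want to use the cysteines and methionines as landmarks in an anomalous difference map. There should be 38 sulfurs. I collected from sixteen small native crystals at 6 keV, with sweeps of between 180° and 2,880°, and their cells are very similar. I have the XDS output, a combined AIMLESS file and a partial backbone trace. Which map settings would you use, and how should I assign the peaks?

Redo the merge before adjusting any map settings. Your landmarks depend on Bijvoet differences near 1%, which errors left by conventional scaling can erase. A missing peak could then mislead your register assignment.

1. Feed all sixteen consistently indexed, unmerged files to phenix.scale_and_merge, keeping Friedel mates apart. Its local scaling and anomalous weighting are designed to protect small differences.
2. Set minimum_datafile_fraction=0.05, or lower if your smallest-to-largest ratio of observation counts requires it, so that short sweeps contribute. Retain crystals whose individual anomalous correlation is around zero.
3. Inspect the result with phenix.anomalous_signal and SHELXC. A d″/σ near 0.8 means noise, while roughly 1.3 near 3.4 Å is encouraging. Hope for multiplicity of a few hundred and I/σ comfortably over 100. Collect more only if this merge is weak.
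4. Calculate the anomalous difference map with your model phases, and match peak spacing along the trace to the cysteines and methionines. Disulfides will usually appear as single peaks.

The evidence for this merging advantage is narrow, so calculate the same map from your AIMLESS file and compare peak heights.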